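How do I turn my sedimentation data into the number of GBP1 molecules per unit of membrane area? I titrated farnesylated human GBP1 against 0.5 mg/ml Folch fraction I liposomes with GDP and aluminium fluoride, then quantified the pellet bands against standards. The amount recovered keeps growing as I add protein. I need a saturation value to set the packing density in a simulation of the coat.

The likely cause is that your pellets mainly contain free polymers. On Folch, GBP1 tends to form discs and stacks that sediment while leaving the vesicles largely uncovered. Dividing that protein by membrane area gives a meaningless density. Spin an activated sample without lipid to see whether it pellets too.

To fix this, remake the liposomes from brain polar lipid extract, or add 25% cholesterol to the Folch. Do not rely on extra charge, as neither phosphatidylserine nor PI(4,5)P2 restores binding. Findings elsewhere are inconsistent, so measure your old and new mixtures side by side.

Repeat the titration using GBP1 labelled near its C-terminus with Alexa Fluor 488 and vesicles containing 0.5% rhodamine-PE. Excite at 495 nm, remove the directly excited acceptor signal, and compare I590/(I590 + I520) before and after activation. On polar extract, expect a plateau around 10 µM.

Confirm by electron microscopy that vesicles carry a fringe roughly 28 nm thick. Even then, treat density calculated from total protein at saturation as an upper estimate, because some may remain unbound.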